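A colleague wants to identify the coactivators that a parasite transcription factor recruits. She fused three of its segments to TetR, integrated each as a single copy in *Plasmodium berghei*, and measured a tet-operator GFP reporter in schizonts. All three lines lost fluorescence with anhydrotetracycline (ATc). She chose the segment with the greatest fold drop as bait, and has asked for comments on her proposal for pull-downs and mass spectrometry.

The choice of bait should wait, because none of these segments has yet been shown to activate transcription. TetR can produce reporter expression on its own in this species, and ATc dislodges the complete fusion. A large fold drop may just mean a tight switch. She could spend months pursuing the binding partners of an inactive segment.

She should first integrate one copy of TetR without any segment, using the same site, promoters and reporter, and confirm comparable protein abundance. She should then measure untreated schizonts from all lines alongside wild type in several independent experiments. Each segment's score, from mean fluorescence, is (fusion − wild type) / (TetR alone − wild type). If TetR alone is close to background, she should use fusion minus TetR alone. The size of this baseline in her construct cannot be assumed.

The bait should come from the segments that significantly outperform TetR alone. If none does, this assay offers no reason to expect coactivators in the pull-down, and she should test other segments before booking the instrument.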